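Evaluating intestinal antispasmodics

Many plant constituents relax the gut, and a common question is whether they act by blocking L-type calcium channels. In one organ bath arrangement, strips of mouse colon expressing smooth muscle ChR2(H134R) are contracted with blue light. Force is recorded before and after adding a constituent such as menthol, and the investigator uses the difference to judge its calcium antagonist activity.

Begin by finding the intensities at which nifedipine eliminates the light response. Construct force-intensity curves with and without a saturating concentration, typically 1 µM, checked against KCl. Work below the brightest setting where blocked force is at most 5% of control.

Simply choosing the strongest contraction can hide antagonism, because brightly lit ChR2 apparently delivers calcium directly. It can also raise intracellular pH, which should be checked above 0.1 mW/mm². These effects are known from vascular muscle, so determine the colon's limit yourself and accept the submaximal force it allows.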